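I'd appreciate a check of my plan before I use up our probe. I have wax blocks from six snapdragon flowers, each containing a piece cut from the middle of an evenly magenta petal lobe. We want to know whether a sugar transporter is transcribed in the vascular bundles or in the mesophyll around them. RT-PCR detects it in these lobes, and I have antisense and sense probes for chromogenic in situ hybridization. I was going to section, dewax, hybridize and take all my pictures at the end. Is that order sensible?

Yes, keep that order. It would need changing if you were comparing expression with a colour boundary. Snapdragon pigment can remain in wax sections and disappear during dewaxing and later processing, so in that case you would photograph each section beforehand. Your pieces are evenly coloured, and your comparison is between vascular bundles and mesophyll. Both remain recognizable on the finished slide.

1. Orient each block so that the main veins are cut transversely. This makes the bundles easier to distinguish from the cells around them.

2. Cut serial sections at your usual thickness, mount them on adhesive slides and dry them, working under RNase-free conditions. Put neighbouring sections on separate slides for the two probes.

3. Dewax, rehydrate and pretreat by your standard protocol. Take care with the protease, because overdigestion damages the anatomy you need for scoring.

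4. Hybridize and wash the antisense and sense slides together. Include a probe known to work in petals if you have one, so that a blank result can be interpreted.

5. Develop the antisense and sense slides for equal times. Examine the sense slides for background and any residual colour, paying attention to xylem walls, which can stain nonspecifically.

6. Photograph the finished sections under brightfield with constant exposure and white balance. Take an overview and close-ups of the bundles. If cell outlines are faint, add a differential interference contrast image.

7. Identify bundles and mesophyll by their structure, then score each for signal above the control. Check that neighbouring sections agree, and treat the six flowers as your replicates.

Bear in mind that small vascular cells with dense cytoplasm can look darker than highly vacuolated mesophyll cells, so interpret modest differences in intensity cautiously. Your final photographs will show the signal and the tissue it belongs to together, which is all this question requires.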